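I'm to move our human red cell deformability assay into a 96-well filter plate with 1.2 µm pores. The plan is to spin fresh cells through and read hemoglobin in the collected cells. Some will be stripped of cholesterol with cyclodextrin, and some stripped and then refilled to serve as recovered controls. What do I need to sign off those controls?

Ordinarily I'd sign them off on total cholesterol, but that would pass cells that haven't recovered. Refilled cells can have normal content while their cholesterol-rich rim domains stay missing and they still filter poorly. Putting the pores in a plate won't change that.

So I'll measure both passage and cholesterol for untreated, stripped and refilled cells, plus cells given a cyclodextrin–cholesterol mix that leaves content alone. I'll label the refilled wells "recovered" only if both readings match untreated cells. If just cholesterol matches, I'll record that content returned and filterability didn't.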